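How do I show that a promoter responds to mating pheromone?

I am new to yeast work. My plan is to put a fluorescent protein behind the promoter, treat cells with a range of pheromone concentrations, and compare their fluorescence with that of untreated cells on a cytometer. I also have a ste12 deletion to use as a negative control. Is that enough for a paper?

You also need constitutive promoters for comparison. Pheromone can make cells accumulate more reporter whatever drives it, by around three- to fourfold in sensitized backgrounds, including far1Δ ones. The effect increases with concentration and disappears without Ste12, so an unregulated promoter could pass both your tests.

Put your reporter under the PGK1 and TDH3 promoters, keeping the locus and background the same. Include these strains and unlabeled cells in every condition, and avoid gating out shmoos. Subtract the corresponding unlabeled signal, divide by side scatter in linear units, and then divide treated by untreated values. Trust this normalization only if the constitutive strains land near one.

Next, cross-check by dividing your promoter's raw fold change by theirs, propagating both errors. Measure their response yourself, since its size may differ in your strain.

A corrected result near one means you detected no specific regulation. A clear departure in either direction deserves confirmation at the mRNA level. Show the values before and after correction in your paper.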